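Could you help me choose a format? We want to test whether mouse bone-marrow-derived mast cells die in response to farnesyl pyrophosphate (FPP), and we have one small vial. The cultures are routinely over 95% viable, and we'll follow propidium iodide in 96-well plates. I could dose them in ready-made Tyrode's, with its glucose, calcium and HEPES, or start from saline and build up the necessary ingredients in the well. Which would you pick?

Background death is the usual anxiety with primary cells, but your viability is reassuring. The real difference is that a premixed buffer fixes the order in which things meet. When a required ingredient can also make your test compound insoluble, having it there from the outset may remove compound before the cells encounter it.

For FPP, that ingredient is calcium. Killing depends on it, but the lipid can precipitate in its presence, so Tyrode's could make your cells look insensitive while using up the vial.

I'd start from saline, because it lets you hold calcium back. Wash twice in calcium-free PBS and plate 100,000 cells in 80 µL of 0.9% NaCl with 2.5 µg/mL dye. Take a baseline, add 20 µL of 5× FPP, and wait 10 minutes. Only then bring CaCl₂ to 2 mM and read for an hour.

With the P815 line, this lowers the dose needed from 30–60 to 9–12 µg/mL. Precipitation is only the probable reason, and I can't promise the same saving in primary cells. Run a small titration with both orders in saline, including FPP-only and calcium-only wells, and check for deposits under the microscope.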